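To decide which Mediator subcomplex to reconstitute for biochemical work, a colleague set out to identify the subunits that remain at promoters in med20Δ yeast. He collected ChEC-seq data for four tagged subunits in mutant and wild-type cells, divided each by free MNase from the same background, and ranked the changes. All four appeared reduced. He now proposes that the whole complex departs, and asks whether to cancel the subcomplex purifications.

Do not cancel them yet. All four mutant ratios share one denominator, so they are not independent evidence of departure. If the deletion boosts free-MNase expression or cleavage, every subunit will seem to leave together. Twice the control signal produces an apparent loss of half, and scaling for read depth does not guarantee protection.

He should first examine control and fusion abundance on westerns and compare the scaled control tracks. If genotype affects either, he should rebuild the ranking using a reference inside each library. Transcription end sites serve because they are nucleosome-depleted, should be free of Mediator, and undergo the same digestion.

For every gene, he should take counts per million in the strand-aware 500 bp upstream window (U) and the 500 bp centered on the end site (T). After averaging consistent replicates, he should calculate log2(U/T), then mutant minus wild type, and assess each subunit over predefined gene sets. Free MNase gets its own score, which should be low and steady, and never enters the fusion calculation.

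Subunits that retain enrichment become purification candidates. A decline in a less abundant fusion remains ambiguous, and the approach has had little validation, so ChIP should confirm the choice.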